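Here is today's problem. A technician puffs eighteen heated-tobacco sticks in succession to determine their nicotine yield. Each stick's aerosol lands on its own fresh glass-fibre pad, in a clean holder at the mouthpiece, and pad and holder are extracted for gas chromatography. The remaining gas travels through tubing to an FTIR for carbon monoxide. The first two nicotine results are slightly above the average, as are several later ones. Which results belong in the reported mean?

All eighteen belong there, assuming the ordinary quality checks pass.

You may remember that stick order can matter with this product. It matters when nicotine has to travel through shared tubing and a filter to reach an online analyser. Condensate left by earlier sticks can hold back nicotine from later ones, so its peak shrinks and trails the volatile gases. On such a rig, you would trust the earliest sticks after cleaning.

Now follow the nicotine in our problem. It leaves the mouthpiece and immediately meets a new pad in a clean holder, and both are extracted. Whatever deposits there is the sample. No stick's nicotine crosses the residue of its predecessor before collection. The tubing comes afterwards and serves only the carbon monoxide measurement.

So multiply each blank-corrected extract concentration by its extract volume, allowing for any dilution, and report the mean, standard deviation and number of sticks. Two slightly high opening values are consistent with ordinary scatter. Keeping only the first few would sacrifice precision without removing any bias.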